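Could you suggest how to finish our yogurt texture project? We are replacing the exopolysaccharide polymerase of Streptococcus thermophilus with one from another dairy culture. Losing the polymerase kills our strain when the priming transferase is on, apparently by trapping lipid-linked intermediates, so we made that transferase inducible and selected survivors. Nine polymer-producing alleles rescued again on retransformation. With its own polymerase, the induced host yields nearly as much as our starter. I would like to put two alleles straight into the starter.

Challenge all nine with the priming transferase under its own promoter before choosing any. Your yield comparison used an efficient polymerase, so it cannot tell you how much harder life in the starter will be for a weak one. Be ready to lose most of them, although evidence from flippases gives no dependable rate for polymerases.

1. Add an inducible native polymerase gene at a neutral site in the starter. Keep it on during construction so that you do not select suppressors.
2. Exchange the original coding region for each allele, preserving its promoter and ribosome-binding site.
3. Spot serial dilutions with and without inducer, including the native and unmutated donor polymerases. Look for healthy colonies and an uninduced-to-induced count ratio near one.
4. Remove the extra gene from successful strains to rule out leakiness, and verify polymer production.

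Meanwhile, compare your existing hits with both the starter and the induced host carrying its own polymerase. Low polymer per cell mass, small colonies or distorted cells suggest marginal activity. Record rescue separately for each background.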